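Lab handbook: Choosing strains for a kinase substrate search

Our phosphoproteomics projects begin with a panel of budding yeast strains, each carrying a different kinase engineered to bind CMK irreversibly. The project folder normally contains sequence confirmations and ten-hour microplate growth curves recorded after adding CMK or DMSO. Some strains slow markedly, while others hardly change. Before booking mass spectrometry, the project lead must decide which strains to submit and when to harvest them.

Do not choose strains or harvest times from those curves alone. Inhibition in liquid can begin fading within one cell cycle, so you could discard useful strains and miss substrates that have been phosphorylated again.

1. Qualify every strain on agar. Add 10 mM CMK at 1:1,000 to cooled YPD agar for 10 µM, and pour 0.1% DMSO controls. Use selective medium for plasmid-borne nonessential kinases. Plates can maintain inhibition for days, probably because sparse cells have a large drug reserve.

2. Spot density-matched, threefold dilutions of each strain and its parent on both plates. Reach separate colonies so that their sizes can be judged. Incubate at 30°C and photograph daily for two to three days.

3. Score colony size and the last growing dilution against the same strain on DMSO, because sensitization itself can impair the kinase. Accept strains that CMK impairs while sparing the parent. Resolve borderline cases by titrating in agar.

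4. Judge the response against loss of the gene. Essential kinases should give little or no growth. For nonessential ones, include a deletion strain and a revealing condition, such as 16°C for Ctk1, since colonies may merely be smaller.

5. Set the harvest time by immunoblot. Give log-phase cultures 20 µM CMK and follow a known substrate before dosing, at 15 minutes and through 90 minutes. For Bur1, use the Rpb1 linker, which is more specific than serine 2. Plan to harvest at about 15 minutes, ahead of recovery.

6. If longer exposure is necessary, try redosing every 20–30 minutes. Treat the parent identically to expose off-target effects, and blot before submitting, because support for redosing is only qualitative.

7. Record plate and liquid behavior for each new kinase. Sensitized Kin28 does arrest in liquid, few kinases have been examined, and outcomes elsewhere are mixed, so each strain needs its own check.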